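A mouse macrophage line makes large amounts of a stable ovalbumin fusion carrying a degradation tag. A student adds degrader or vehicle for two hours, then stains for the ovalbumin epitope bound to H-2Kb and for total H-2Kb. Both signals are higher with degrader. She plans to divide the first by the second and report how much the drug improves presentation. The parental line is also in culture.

**1. Could one protein raise total H-2Kb?**

Yes. Class I needs suitable peptides to leave the endoplasmic reticulum efficiently and stay stable, and these appear to be limiting. Destroying hours of accumulated antigen can add complexes to the surface. Evidence for a rising total is narrow, so she must check her own cells.

**2. What should she calculate?**

She should drop the ratio, which shrinks the induction by the total's own fold increase. She should subtract the fluorescence of stained parental cells from the epitope signal and calculate the degrader-dependent percentage as 100 × (1 − untreated/treated). Total H-2Kb is reported separately.

**3. How can she show specificity?**

She should compare degrader with vehicle in expressing, parental and untagged-antigen cells from 30 minutes to a day, measuring antigen, complex, H-2Kb and H-2Db. A rise confined to H-2Kb in cells with degradable antigen supports increased peptide supply. A parental rise indicates an antigen-independent drug effect. Both allotypes rising only in expressing cells suggests additional epitopes or consequences of losing the target.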